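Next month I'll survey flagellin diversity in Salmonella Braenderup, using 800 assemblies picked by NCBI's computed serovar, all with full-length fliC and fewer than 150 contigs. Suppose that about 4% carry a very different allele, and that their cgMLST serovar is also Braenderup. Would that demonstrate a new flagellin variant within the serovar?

The word "within" rests on assignments that you have borrowed. Whenever membership comes from an unrepeated computation, an unusual minority may simply belong to another category.

Your supposed result resembles a known discrepancy of unknown cause: a few percent of stored calls can change on local typing, mainly to a serovar differing in phase 1 flagellin. I can only suspect this for Braenderup, but you could end up announcing another serovar's ordinary allele. The cgMLST name offers little protection, since it can label just such a relative as the original.

Don't assume that your SeqSero2 would say what NCBI's did. Run it on every isolate, with bettercallsal and SISTR's antigen typing. Put references for any alternative serovar, preferably laboratory-confirmed, in your fliC tree. Then cluster the genomes twice, by cgMLST alleles and by gene content. If the minority types as the alternative and joins it in both tree and clusters, rename it whatever the cgMLST label says. Otherwise, try to confirm representatives with antisera before claiming a variant.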